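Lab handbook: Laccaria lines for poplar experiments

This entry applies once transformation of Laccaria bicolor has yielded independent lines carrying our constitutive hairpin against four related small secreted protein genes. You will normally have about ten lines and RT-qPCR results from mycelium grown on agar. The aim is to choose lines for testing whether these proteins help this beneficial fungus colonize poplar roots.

1. Profile wild type on poplar first. Choose early and established harvests, because some targets switch on late.
2. **Put every candidate on roots before selecting any.** Genes silenced on agar, even with root extract, may escape or exceed wild type in the plant. Include wild type and empty vector, with at least three biological replicates.
3. Assay each target and untargeted paralog in colonized roots. Keep primers outside the hairpin fragments to avoid detecting the construct.
4. Subtract the mean Cq of stable, fungus-specific references from each target Cq, since fungal biomass varies. Subtract the corresponding value for wild type on roots that day to get ΔΔCq. Report 2^(−ΔΔCq), provided efficiencies approach 100%.
5. Choose by each gene's knockdown and abundance in roots, as averaging obscures overshoots.
6. Redesign or limit your claim if a gene escapes everywhere, because it could sustain normal colonization.
7. Recheck transcripts when scoring colonization, and require independent lines to agree, since one may have an unrelated defect.

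This precaution rests on sparse evidence from pathogens. Compare your agar and root results to see whether it holds for our mutualist.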